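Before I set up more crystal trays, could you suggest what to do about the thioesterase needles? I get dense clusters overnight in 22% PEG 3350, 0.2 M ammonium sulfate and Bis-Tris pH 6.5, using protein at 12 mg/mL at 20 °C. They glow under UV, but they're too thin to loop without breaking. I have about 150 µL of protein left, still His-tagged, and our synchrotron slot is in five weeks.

I'd use the needles as seeds in drops with less protein and PEG. Dense clusters overnight suggest that you have a good condition but too much supersaturation, so the aim is fewer crystals growing more slowly.

Crush a drop's worth into 50 µL of reservoir solution, vortex with a seed bead, and make tenfold dilutions in the same solution down to 1:100,000. Set one 24-well tray with 10, 12, 14, 16, 18 and 20% PEG 3350, keeping the salt and buffer unchanged, and use the four most dilute seed stocks as the rows. Mix 1 µL of protein at 6 to 8 mg/mL with 0.8 µL of reservoir and 0.2 µL of seeds, spinning the protein first. That costs only about 15 µL of your stock. Freeze the spare seeds for later trays.

Give it three to five days. If you still get showers, dilute the seeds further, and if the drops stay clear, use more seeds or PEG. If you get single but thin needles, take the best condition and try pH 5.5 to 7.0, 3 to 5% glycerol, an additive screen, or 4 °C.

If nothing has thickened by the end of week two, seed into a sparse-matrix screen to look for another crystal form. I'd also cleave the tag from about 50 µL at that point, if there is a protease site. Growing a backup pellet now will keep protein from becoming the bottleneck.

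Aim to freeze by week four, using mother liquor with 20% ethylene glycol or glycerol. Mesh mounts support needles much better than ordinary loops, so use them to freeze a few of your current ones as insurance. Ask the beamline about a microfocus beam and helical collection, because needles only 5 to 10 µm thick can give a usable dataset.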